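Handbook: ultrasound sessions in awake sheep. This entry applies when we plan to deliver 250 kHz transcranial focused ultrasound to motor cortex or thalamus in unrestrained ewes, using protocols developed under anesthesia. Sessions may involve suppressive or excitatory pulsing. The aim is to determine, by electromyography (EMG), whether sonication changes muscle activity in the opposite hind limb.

1. **Find each ewe's tolerated intensity before taking data.** Sonicate briefly, lower the intensity if she shakes her head or moves abruptly, and repeat until she does neither. Most awake ewes react at anesthesia intensities, even with a 5% duty cycle.

2. **Test the schemes separately.** Use about ten seconds for suppression and five 200 ms sonications for excitation, since accepting one does not guarantee accepting the other.

3. **Record the dose as in situ pulse-average intensity.** Multiply the free-water value by 0.256 to allow for the skull. Most animals finish close to 5 W/cm², but a few need much less, so that figure cannot replace testing.

4. **Measure both legs in 30-second segments.** At tolerated doses, a minute of suppression during walking lowers contralateral gastrocnemius amplitude by around 5%, with recovery inside two minutes. Randomize on-target, off-target and no-ultrasound sessions to confirm so small a change.

5. **Stay at the logged dose.** Responses show no clear relation to intensity across animals, so do not raise it to chase a larger effect.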